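Calcium indicators are delivered to neurons so that their activity can be watched over repeated sessions. In mouse cerebellar interneurons near a vector injection, the customary three-week wait defeats this purpose: the cells brighten within days, but can degenerate within one or two weeks. The cause is unknown.

Fluorescent reporters in yeast likewise depend on healthy cells. Sorbitol, well tolerated alone, kills many cells when combined with mating pheromone, also for unknown reasons. The dead can glow red, and appear to have chosen one signalling pathway. In each case, a conventional treatment exceeds what the reporting cells can bear.

**Worked case.**

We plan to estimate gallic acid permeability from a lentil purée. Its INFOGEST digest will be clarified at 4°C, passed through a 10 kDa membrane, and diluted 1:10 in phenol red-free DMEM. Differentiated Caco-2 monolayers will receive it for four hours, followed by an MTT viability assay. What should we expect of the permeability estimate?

The plan presumes that a customary preparation is a harmless one. If injury builds during exposure, the instrument goes on producing numbers, but they increasingly describe damage. The filtrate stands where the vector and sorbitol stood, and the monolayer is the reporter. Any gaps will let gallic acid through, so the estimate may well be too high. The comparison has a limit: missing neurons and dead yeast can be counted, whereas this barrier can fail without cell death.

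Although 10 kDa excludes intact enzymes, the filtrate can sharply depress transepithelial electrical resistance (TEER) at 1:10 while MTT looks normal. Substitute a 3 kDa membrane, which generally maintains the barrier at 1:10, and do not move to 1:5 without testing the particular food. Experience elsewhere is mixed, so read TEER before and after four hours with lentil digest, water digest and medium alone. Accept transport values only when normalized TEER and viability both reach 80%.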